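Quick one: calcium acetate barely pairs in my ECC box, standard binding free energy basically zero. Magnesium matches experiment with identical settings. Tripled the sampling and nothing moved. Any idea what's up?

Most likely the shared scaling factor underbinds calcium, since experiment gives roughly −3 to −7 kJ/mol. Calcium keeps more charge than magnesium when coordinated by oxygen, so one factor may not suit both.

1. If you're using 0.8, try 0.85 for calcium and its acetate, keeping the box neutral and the magnesium system unchanged. That value is empirical, so recheck against experiment in your water model.
2. Check that calcium's Lennard-Jones parameters suit scaled charges and your water model. Full-charge radii are usually too large for ECC.
3. Inspect the free energy profile. Cutoffs borrowed from magnesium can clip calcium's wells, so reintegrate through its own solvent-shared basin.
4. If binding is still weak, reduce only the calcium–acetate oxygen sigma in 1% steps, keeping contact near 0.23 to 0.24 nm and leaving calcium–water terms alone.

Match the experimental ionic strength before tuning, because screening costs a few kJ/mol, and validate against osmotic coefficients. If the fit distorts coordination, switch to another published ECC calcium model.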